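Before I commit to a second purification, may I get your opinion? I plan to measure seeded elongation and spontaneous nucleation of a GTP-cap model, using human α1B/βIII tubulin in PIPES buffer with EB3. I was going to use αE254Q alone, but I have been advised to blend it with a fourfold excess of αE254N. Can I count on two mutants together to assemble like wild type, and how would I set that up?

Yes. With your tubulin and conditions, 20% Q and 80% N gives essentially wild-type growth, nucleation and straightness, and the microtubules mostly have 13 protofilaments. The second purification is worth doing.

Q alone would distort both of your measurements. It resists catastrophe and binds EB3 evenly, so it looks convincing, yet it adds subunits around 50% faster than wild type and nucleates close to three times as fast. With EB3 it also grows more curved. N alone has different faults, namely slow growth and segmented EB3 binding. The two may simply offset each other, or mixing may interrupt a small perturbation that the lattice amplifies, but the recipe works either way.

Here is how to set it up.

1. Purify the two mutants separately and measure each concentration. They enter the lattice in roughly the proportions you supply, so you need no correction for uptake.

2. Mix them cold in PIPES buffer to give 2 µM Q and 8 µM N, with 1 mM GTP and 40 nM fluorescent EB3.

3. Hold to that ratio. Segmented binding disappears at only 5–10% Q, so even decoration does not tell you that you have reached 20%. Going beyond 30% brings back curved, discontinuous growth.

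4. For elongation, introduce the mixture into a warm chamber with immobilized seeds. Record movies and take plus-end speeds from kymographs.

5. For nucleation, use the same proportions without seeds and count new microtubules over time. Keep temperature and total tubulin the same across any samples you compare.

6. Describe the material as a cap mimic with wild-type-like assembly, since matching kinetics does not show that its structure is the native one.

You would need to recalibrate against wild type if you changed isotype, species or buffer, or dropped EB3. Your plan does none of those things, so purify N and go ahead at 20:80.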